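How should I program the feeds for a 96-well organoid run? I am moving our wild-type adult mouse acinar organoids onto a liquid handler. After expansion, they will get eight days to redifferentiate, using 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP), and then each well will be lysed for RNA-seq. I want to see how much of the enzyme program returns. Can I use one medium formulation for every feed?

Best answer: You need two formulations, with the switch on day 4. Four days with dexamethasone and PPP, then four without, gives a strong late rise in Amylase and Cpa1 mRNA. If the robot dispenses the drugs at every feed, you lose that rise. Beyond day 4, dexamethasone pushes down both transcripts and PPP pushes down Amylase, so take out both. This happens in the cells, and sequencing will report it just as any other RNA assay would.

Here is how to set it up.

1. Plate early-passage organoids founded from acinar clusters, which recover better than those from single cells. Grow them with 50 ng/mL EGF, 4 µM CHIR-99021, 0.25 µM CP-673451, 0.5 µM A83-01 and 10% R-spondin1 conditioned medium. Stocks grown in 10% serum or EGF plus bFGF recover poorly.
2. Make your base without EGF. Use Advanced DMEM/F12, B-27, HEPES, GlutaMAX, 1 mM each of N-acetylcysteine and nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.
3. Lyse some wells on day 0 for a baseline. Feed the rest from reservoir A, holding base plus 10 µM dexamethasone and 0.2 µM PPP.
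4. On day 4, exchange the medium completely from reservoir B, holding base only, and use B from then on. A half-volume change would leave drug behind. Don't substitute plain medium either, as dropping nicotinamide lowers recovery.
5. Lyse on day 8 and look at Amylase and Cpa1 first. Krt19 and Mki67 counts drop on either schedule, so they can't tell you that the cells matured.

Expect partial recovery, and keep your claims to RNA, because the same advantage isn't established for secretion. Four days may not be the ideal length, but it works. Put the reservoir swap in your script at day 4.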